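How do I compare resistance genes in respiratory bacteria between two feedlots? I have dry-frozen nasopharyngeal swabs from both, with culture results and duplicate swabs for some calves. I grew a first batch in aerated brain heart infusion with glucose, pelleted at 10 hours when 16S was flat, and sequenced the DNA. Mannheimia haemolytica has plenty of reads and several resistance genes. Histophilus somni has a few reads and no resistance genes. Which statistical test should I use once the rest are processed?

A table made now would score H. somni as lacking resistance genes when you have barely read its genome. Divide its assigned bases by its genome size: at onefold or twofold coverage, a missing gene means little.

Your harvest time is a likely cause. H. somni can grow from swabs in that broth without added CO₂, but it tends to peak near 14 hours, well after M. haemolytica (about 8) and total 16S (about 10) flatten. Stopping at 10 may cost you most of its reads.

The timing is not firmly established, so check it with your duplicates. Stir known positives and negatives separately in 14 mL of your broth with 1% glucose at 35°C under breathable seals. Pellet 1 mL at 0, 8, 10, 12, 14 and 16 hours, and run species-specific qPCR. Plot by culture status, and pick the hour when the targets are jointly highest in positives.

Process both feedlots at that hour. Then compare gene detection among adequately covered samples, marking absences at low coverage as undetermined.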